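In electron microscopy, a diffraction signal is used to judge how thickly motor proteins coat a microtubule. The signal requires regular spacing as well as binding, so a motor that binds well but wobbles looks scarce.

Immunologists use cytokine production to ask whether T cells recognise normal tissue. Cells can recognise it and release their granules while making almost no cytokine, probably because that takes stronger stimulation.

Both tests impose a second condition, and lose true positives that fail it.

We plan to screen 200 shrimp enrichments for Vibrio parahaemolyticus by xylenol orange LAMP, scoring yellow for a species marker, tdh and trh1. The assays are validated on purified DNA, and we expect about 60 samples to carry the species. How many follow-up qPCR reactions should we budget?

The budget depends on whether this signal also carries a condition that real positives can fail.

| Test | Event sought | Further condition |
|---|---|---|
| Diffraction | Binding | Order |
| Cytokine | Recognition | Probably stronger stimulation |
| Dye | Amplification | pH below 6.7 |

Budgeting only to confirm yellow tubes would leave missed positives undiscovered and prevalence too low.

An individual primer set can make product without turning yellow in shrimp extract, despite matching buffered LAMP on purified DNA. Reserve about 120 reactions, plus controls, to cover both virulence targets in species-positive samples, and about 140 more for the species-negative samples in case that marker also lags. Before the survey, compare colour, gel and qPCR on replicate shrimp portions spiked with 1 to 10,000 CFU and enriched. Drop confirmation for targets that match qPCR, and retest colour negatives for the others.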